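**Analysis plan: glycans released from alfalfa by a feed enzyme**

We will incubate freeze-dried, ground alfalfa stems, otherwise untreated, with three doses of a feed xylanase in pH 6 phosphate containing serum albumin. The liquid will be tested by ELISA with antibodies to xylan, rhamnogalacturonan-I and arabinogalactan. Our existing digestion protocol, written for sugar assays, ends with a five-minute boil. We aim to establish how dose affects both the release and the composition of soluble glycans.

**Main decision.** We will replace the boil with a cold stop. Heating digests of un-pretreated biomass can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because these glycans precipitate with attached proteins. Boiling all tubes equally would hide this, and removing the solids first may not prevent it. The evidence is limited to grasses, and albumin may contribute, so we will check the effect in our own material and buffer.

**Controls.** Each run will contain enzyme-only blanks and replicate no-enzyme alfalfa controls. An additional set of alfalfa controls will receive 5 minutes at 95 °C before clarification.

**Sample handling.**

1. We will put the digests on ice for 5 minutes.
2. We will spin them at 4,000 × g for 15 minutes at 4 °C and filter the cold supernatants through low-binding 0.2 µm membranes.
3. Single-use aliquots will be snap-frozen, held at −80 °C and lyophilized if too dilute.
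4. A spare aliquot will provide total sugar. The rest will be thawed on ice immediately before coating.
5. For composition, we will dry 50 µL at 6 µg/mL glucose equivalents in each well. For release, all samples will share one dilution.

**Decision rules.** We will compare heated and unheated controls separately for each antibody group and permit heat only where they match within replicate variation. We will not adjust heated readings by a correction factor.

Because cold leaves the enzyme intact, we will supplement a clarified control with a little soluble xylan, split it, and add enzyme to one half just before coating. If that half reads lower, xylan results will come from heat-inactivated aliquots, while pectin and arabinogalactan results will still come from unheated ones.

**Interpretation.** Xylan signal may decline at higher doses because short oligosaccharides do not bind the plate. A reducing-sugar assay will confirm hydrolysis.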